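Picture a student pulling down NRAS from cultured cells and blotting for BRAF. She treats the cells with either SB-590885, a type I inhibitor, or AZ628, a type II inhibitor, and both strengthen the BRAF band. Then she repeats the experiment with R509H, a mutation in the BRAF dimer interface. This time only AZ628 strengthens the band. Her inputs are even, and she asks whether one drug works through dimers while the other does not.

Think about how that band gets there. The drug occupies the kinase, the kinase changes shape and may pair up, and more of it comes down with RAS. Interrupt the very first event and you lose the band, whatever the role of pairing.

And R509H can affect that first event. Type I compounds tend to grip this mutant several times less tightly, while type II compounds are largely spared. Her whole contrast could come from binding. We only know this for a handful of inhibitors, so she must measure her own two.

She purifies both kinase domains, finds a fluorescent tracer's Kd for each, and competes the tracer off with each drug, using too little protein to deplete either ligand. Then Ki = IC50 / (1 + [tracer]/Kd). Wherever the mutant's Ki rises, she needs higher doses and evidence of occupancy in cells.

She also measures dimers in cells, because AZ628 may still pair the mutant. Only with binding intact and dimers eliminated does either lane answer her question. Until then, it stays open.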